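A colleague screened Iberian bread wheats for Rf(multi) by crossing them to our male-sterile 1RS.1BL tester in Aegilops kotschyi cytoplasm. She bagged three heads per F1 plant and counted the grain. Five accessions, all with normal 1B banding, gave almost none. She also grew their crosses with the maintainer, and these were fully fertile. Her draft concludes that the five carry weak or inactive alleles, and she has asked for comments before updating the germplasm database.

The counts are useful, but the conclusion needs another generation. A wheat can give a nearly sterile F1 in this cytoplasm and still restore normally in the first backcross, although both generations have just one 1BS. The reason is unknown, with genetic background a plausible contributor. Her fertile controls establish that the cytoplasm matters, but they cannot place the fault on 1BS. She should mark the five as undetermined and continue as follows.

1. Pollinate each F1 with the 1RS.1BL maintainer. This is the essential step. With the F1 as mother, the kotschyi cytoplasm is retained, and any intact 1BS must come from the accession.
2. Identify 1B + 1RS.1BL progeny with markers or banding. Eggs transmit the chromosomes normally, so she should sow about twice as many as she needs.
3. Raise them with a known single-dose restorer, the sterile tester and wheat-cytoplasm controls. Bag heads before flowering and calculate seeds per spikelet for every plant.
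4. Judge them against the single-dose restorer, which should give about 2 seeds per spikelet where full fertility gives about 3. Matching it is the most probable result and indicates a functional allele.
5. Where sterility remains, backcross further and try a second tester before declaring a nonrestorer. A chromosome that restores well with one tester can fail with another, so any planned hybrid also needs its own check.

Growing an F2 from the few selfed grains would be no shortcut. Pollen lacking the restorer is a poor competitor in this cytoplasm, so the expected quarter of sterile plants may barely appear.

Support for this advice comes from a few accessions with little replication. It warrants retesting without guaranteeing that all five restore, and it may not apply to other cytoplasms. Lasting sterility would be expected if the locus had been physically lost, but nothing in her banding suggests that.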